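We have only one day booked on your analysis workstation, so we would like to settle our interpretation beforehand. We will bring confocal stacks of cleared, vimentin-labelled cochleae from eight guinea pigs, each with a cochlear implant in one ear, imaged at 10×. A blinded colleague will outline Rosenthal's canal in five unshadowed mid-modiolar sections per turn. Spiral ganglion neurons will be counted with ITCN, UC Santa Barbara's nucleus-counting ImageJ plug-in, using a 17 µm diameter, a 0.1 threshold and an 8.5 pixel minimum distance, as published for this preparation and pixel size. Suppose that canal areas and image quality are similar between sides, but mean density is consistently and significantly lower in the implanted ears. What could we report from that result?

A consistent paired difference would suggest neuronal loss, but could implantation lower the count without removing neurons? Vimentin provides the tissue contrast, yet it also labels glia, fibroblasts and macrophages, which can increase after surgery. Would those confuse the counter? Their nuclei are generally well below 17 µm across, so a filter tuned to that diameter should respond weakly to them. Any that were counted would raise density on the implanted side, working against the supposed result. Scarring heavy enough to obscure neuronal profiles could lower counts, but it should also visibly degrade contrast within the canal, and image quality is similar.

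What about the implant itself? Its metal contacts block light, and dim cells could drop below a fixed threshold. That would produce a false deficit in exactly the right direction. However, the sections are unshadowed and comparable between sides, so little room remains for that explanation.

Clearing also shrinks or swells tissue. Could that change density through its denominator? The implanted canals would have to be larger for the same number of cells to appear sparser. Their areas are similar and the outlines are drawn blind, so the difference lies in the counts.

Does the minimum distance discard real cells while preventing double counts? It can merge close neighbours, but this happens most where cells are most crowded. It would therefore trim the denser control side more and narrow the gap. The settings also match this preparation and pixel size, so I see no scaling mismatch.

With the eight animals as the paired units, I would be reasonably confident in the straightforward reading. You could report that spiral ganglion neuron density, estimated by automated counting in mid-modiolar sections, was lower in implanted ears than in the opposite ears, giving the size of the difference and its confidence interval. That is consistent with implantation-associated neuronal loss, and the workstation day can proceed as planned.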